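A haematologist would expect added calcium to strengthen platelet clumping in blood whose calcium has been bound by citrate. With one activating peptide it does, provided that the blood has rested. In fresh samples, plain saline apparently wins, and nobody knows why. A ranking can belong to the setting in which it was measured.

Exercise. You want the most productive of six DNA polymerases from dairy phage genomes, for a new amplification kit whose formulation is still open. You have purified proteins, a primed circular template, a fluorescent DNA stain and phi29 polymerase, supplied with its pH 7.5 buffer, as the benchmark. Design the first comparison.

Solution. The candidates differ, but only the benchmark comes with a recipe. Adopting it would mark down any competitor whose best conditions lie elsewhere. Buffer pH could decide this contest as waiting time decides the platelet one, though no common mechanism is implied, and you might discard the best enzyme.

Genome-mined phage RNA polymerases give a concrete warning. Some peak narrowly near pH 6.5, are understated two- to sixfold in standard T7 buffer, and still look weak at 7.0. For DNA polymerases, this is only grounds to check. Include pH 6.5 in 40 mM MES from the start, beside 7.5 and 8.5 in suitable buffers. Dilute into one neutral staining buffer, extend the range where an edge scores highest, and rank each enzyme at its own best pH.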